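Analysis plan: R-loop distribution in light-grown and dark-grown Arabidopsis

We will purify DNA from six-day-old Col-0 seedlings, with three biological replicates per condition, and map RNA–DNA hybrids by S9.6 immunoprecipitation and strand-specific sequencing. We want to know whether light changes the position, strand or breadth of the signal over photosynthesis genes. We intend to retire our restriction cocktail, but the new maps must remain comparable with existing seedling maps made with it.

All samples will be digested with mung bean nuclease and then sonicated. In Arabidopsis, this yields strongly strand-specific maps that closely match restriction-based maps. It also shortens most peaks and greatly reduces the tendency of edges to fall at restriction sites, which would otherwise distort our measure of breadth.

S1 nuclease will not be accepted as a replacement at the same dose. Although it too digests single strands, it gives much less similar maps and weaker enrichment at known peaks, and so would undermine the comparability we need.

1. We will digest purified genomic DNA overnight at 37 °C with mung bean nuclease (TaKaRa) at 5 U per 100 µl, which is 10 U in a 200 µl reaction.
2. Digests will be purified with phenol-chloroform and sonicated to about 250 bp, using identical settings for both growth conditions.
3. Each sample will be immunoprecipitated with S9.6 beside a portion pretreated with RNase H.
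4. We will prepare and sequence single-stranded DNA libraries, align the reads, and call peaks on each strand separately.
5. Peaks will be retained only if their signal is lost in the RNase H control.
6. We will compare the light-grown maps with existing restriction-based maps by location and strand. Narrower peaks are expected from the preparation and will not be interpreted as biology.
7. Light and dark samples will be compared for peak position, strand, enrichment and width, with the biological replicate as the unit of analysis.

Cutting at hybrid–duplex junctions may account for the narrower peaks, but this is unproven in genomic DNA, where sonication could be setting the edges. A nucleotide-level claim would require a sonication-only library from the same DNA and could rest only on read-start pileups that depend on the nuclease. Our question does not need that precision, so we will report widths as approximate spans of enrichment.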